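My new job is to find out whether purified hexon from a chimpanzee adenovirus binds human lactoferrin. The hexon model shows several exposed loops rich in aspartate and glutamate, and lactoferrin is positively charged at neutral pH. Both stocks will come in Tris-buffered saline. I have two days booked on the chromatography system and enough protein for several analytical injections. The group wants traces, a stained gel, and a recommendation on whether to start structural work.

Acidic loops facing a basic partner make me suspect charge attraction, which salt weakens. If I use only saline, I could report a false negative. Even halving the salt might not help, since C5 hexon keeps human lactoferrin through gel filtration at 5 mM NaCl and largely loses it at 10 mM. I can't assume the same limit for this hexon, so I'll compare 5 mM with our usual buffer.

First I'll dialyze some of each protein into 20 mM HEPES, 5 mM NaCl, pH 7.2. I must count every ion. A 150 mM stock at just 3% of the mixture would nearly double the NaCl. Phosphate is out too, because 20 mM brings over 40 mM ionic strength, where this HEPES brings about 7 mM.

Next I'll mix with lactoferrin, the smaller partner, in twofold molar excess, leave it for five minutes on ice, and check for precipitation. If the proteins aggregate without salt, I can't use this approach. Otherwise the sample goes onto Superose 6 Increase in the same buffer. I also need the mixture in saline, and each protein alone in both conditions.

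The gel will be my readout, and I want to see lactoferrin moving with hexon. Its own peak disappearing would tell me nothing, because free lactoferrin sticks to the resin at low salt. I'll accept that loss, look for it in a high-salt wash, and re-equilibrate afterward.

Then I'll check without resin, using native mass spectrometry in about 6 mM ammonium acetate. Seeing complex there would exclude a pure column artifact, but wouldn't show that binding is specific or matters in the body.

If both buffers give co-elution, we keep the saline. If neither does, I test in solution before saying no. If only 5 mM does and the binding is confirmed, I'll raise NaCl in small steps and recommend structural work below the limit I find.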